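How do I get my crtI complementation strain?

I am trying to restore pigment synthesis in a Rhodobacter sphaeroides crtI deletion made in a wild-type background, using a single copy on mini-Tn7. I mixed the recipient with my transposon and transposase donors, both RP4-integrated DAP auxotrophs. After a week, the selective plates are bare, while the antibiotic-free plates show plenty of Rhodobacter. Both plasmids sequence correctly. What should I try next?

Bare plates arise when too few recipients receive both suicide plasmids and complete transposition. In this species, that can happen with perfectly good constructs, so repeating the same mating may fail again.

Add a DAP-requiring strain carrying the conjugal helper pEVS104, even though your donors already have RP4, and select without DAP. This can recover integrants, although the mechanism is unknown.

For a substantial further gain, establish a pBBR1 plasmid constitutively expressing tnsABCD in your recipient before mating in the transposon. Afterwards, grow without selection and keep clones that have lost the plasmid marker.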